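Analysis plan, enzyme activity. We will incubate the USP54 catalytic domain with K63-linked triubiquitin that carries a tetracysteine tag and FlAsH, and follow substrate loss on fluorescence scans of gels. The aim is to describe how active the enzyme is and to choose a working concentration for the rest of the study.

FlAsH labeling impairs cleavage of this substrate by USP54, possibly through the dye bound to the chain, so the scans would understate activity. Before any increase in enzyme, we will run labeled, tag-only and native chains in one Coomassie time course, each at 3 µM with 300 nM enzyme in the same buffer. If the labeled chains lag, we will prepare purified chains bearing TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin and repeat the comparison. We will set the working concentration on a substrate that keeps pace with native chains.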